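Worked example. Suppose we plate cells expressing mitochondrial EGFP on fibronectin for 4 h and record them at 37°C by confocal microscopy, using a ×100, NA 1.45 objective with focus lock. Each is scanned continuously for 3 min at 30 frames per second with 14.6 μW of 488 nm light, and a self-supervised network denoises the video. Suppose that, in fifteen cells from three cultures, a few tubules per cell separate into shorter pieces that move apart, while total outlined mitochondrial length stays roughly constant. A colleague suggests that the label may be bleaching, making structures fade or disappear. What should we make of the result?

I start with the EGFP, which can certainly bleach. To mimic division, though, it would have to vanish at narrow points while neighbouring stretches stayed bright. Scanning exposes the field fairly evenly, and fading would shrink the outlined length without making pieces move apart, so bleaching fits poorly.

Excited EGFP also generates some reactive oxygen, which can provoke real fragmentation. The illumination totals about 2.6 mJ, or roughly 100 J/cm² over an assumed 50 μm field, which I can't call negligible. However, I would expect injury to cause progressive, widespread shortening, swelling or stalled movement. A few divisions in three minutes is ordinary behaviour. Four hours on fibronectin should simply give spread cells, and focus lock limits drift from the warmed objective.

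Could the denoiser erase a dim connection? It might shift the apparent moment of separation, but it is unlikely to invent two ends that persistently travel apart. Briefly averaged raw frames would settle any doubtful event.

I would read this as mitochondrial fission, with existing tubules dividing into shorter pieces, and reject bleaching as the explanation. Before quoting an unperturbed fission rate, I would check that events don't become more frequent late in the recordings.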